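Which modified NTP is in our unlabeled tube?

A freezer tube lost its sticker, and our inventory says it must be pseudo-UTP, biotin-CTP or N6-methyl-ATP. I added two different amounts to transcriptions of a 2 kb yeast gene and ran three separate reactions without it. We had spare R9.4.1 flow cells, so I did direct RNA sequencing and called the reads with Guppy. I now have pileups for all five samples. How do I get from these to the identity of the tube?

Compare each position with itself in your plain reactions, then ask which bases occupy the most affected sites. It is tempting just to sum mismatches under A, C, G and U, but both pseudouridine and biotin-C push those sums up mainly at U, already this setup's least accurate base. Methylated A may barely move them. Background-correcting the sums leaves the same ambiguity.

From each pileup, get mismatches / (matches + mismatches) per position. Use the scatter among your three plain reactions to choose a depth cutoff and a noise floor. Subtract their mean, site by site, from the higher-dose sample and sort the results.

Now tally reference bases in the first and last 100 or so sites. An excess of C at the high end, compared with the low end and the gene overall, points to biotin-CTP. Excess U suggests pseudo-UTP, and excess A suggests N6-methyl-ATP.

Repeat with 50 and 200 sites, and make sure plain-versus-plain comparisons produce no winner. This hasn't been widely tested, so run a known stock alongside before relabeling the tube.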